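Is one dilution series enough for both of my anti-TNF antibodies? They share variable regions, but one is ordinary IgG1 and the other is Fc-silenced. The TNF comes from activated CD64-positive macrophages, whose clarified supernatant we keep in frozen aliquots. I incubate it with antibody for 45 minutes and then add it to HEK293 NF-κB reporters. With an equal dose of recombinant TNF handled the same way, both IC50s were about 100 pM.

Your readings will come from a fixed pool of TNF that antibody has already had time to bind. Silenced antibodies can lose roughly tenfold potency when live producers keep secreting beside reporters, while CD64 anchoring keeps ordinary IgG1 near baseline. Your aliquots contain no macrophages, so neither effect applies.

Go ahead with one series and expect about 100 pM for both. Use ten threefold dilutions from 10 nM, include wells without antibody and without supernatant, and fit four-parameter curves as usual, checking that each reaches both plateaus.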